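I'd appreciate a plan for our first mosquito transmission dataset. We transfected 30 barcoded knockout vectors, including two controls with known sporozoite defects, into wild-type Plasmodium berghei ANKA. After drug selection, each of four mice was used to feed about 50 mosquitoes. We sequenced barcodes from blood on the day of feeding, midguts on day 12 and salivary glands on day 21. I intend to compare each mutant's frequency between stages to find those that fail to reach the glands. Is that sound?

Your comparison is the right one. An extra check is needed when all mutants are built on a shared sterility mutation, such as Δmap2, which may itself affect development after fertilization. You transfected wild type, so there is no shared mutation to validate and no background barcode that should sit at 50%.

1. Express each barcode as a fraction of all barcode reads in its sample. Flag mutants below about 1% in blood, since they are easily lost by chance.
2. Within each replicate, calculate the log2 ratios of midgut to blood, gland to blood and gland to midgut frequencies.
3. Look for consistent depletion across the four feeds, and see whether your two controls drop as expected.
4. Confirm the strongest candidates using clonal knockouts.

Mutants in your pool fertilize one another, so a partner's intact allele can conceal a defect, and a stable barcode does not prove that a gene is unnecessary. Midgut counts reflect DNA, so failure to form sporozoites may show only in the glands.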